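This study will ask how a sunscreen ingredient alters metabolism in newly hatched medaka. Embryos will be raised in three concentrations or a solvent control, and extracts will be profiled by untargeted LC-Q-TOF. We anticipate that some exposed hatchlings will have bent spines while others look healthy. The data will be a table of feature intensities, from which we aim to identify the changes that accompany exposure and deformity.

The number of hatchlings per sample will be settled first. In 120-hour zebrafish, one larva can give about as many quality-filtered features as ten, and severely abnormal drug-exposed larvae differ metabolically from their neighbors. Pooling our fish would average away any such difference.

Because coverage varies between laboratories and equal coverage is not established for medaka, a pilot will compare five single hatchlings with five pools of ten from one spawning. Both sample types will have blanks, repeat injections and dilutions. A feature will pass if it reaches 2.5 times the blank, rises with concentration (R² above 0.64), has a relative standard deviation below 60% across repeat injections, and appears in at least 80% of both dilutions and biological samples. We will compare which features pass and how precisely they are measured, since similar totals could conceal the loss of metabolites we need.

If singles measure those metabolites adequately, each replicate will be one separately exposed hatchling with its own spine score. Otherwise, we will use the smallest adequate pool, keeping bent and straight fish apart.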